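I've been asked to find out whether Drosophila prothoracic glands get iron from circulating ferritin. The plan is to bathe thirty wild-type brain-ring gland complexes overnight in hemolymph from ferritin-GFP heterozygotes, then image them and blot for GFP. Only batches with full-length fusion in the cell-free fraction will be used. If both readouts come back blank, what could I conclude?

Failed secretion is the obvious objection, but screening the batches disposes of it. What bothers me is that both readouts count tags, and each tag stands for an enormous load. A tissue needs very few such packages to meet its needs, so two methods can miss them for the same reason.

My cages will probably have a few GFPs for up to 4,500 iron atoms, around 1:1,000 against transferrin's 1:1. Surface GFP might also block binding, which no antibody amplification would fix. I could end up reporting no supply where one exists.

So blanks would be inconclusive: this gland can show no ferritin-GFP while apparently drawing iron from ferritin. I'll score rescue instead, using gland-specific AGBE knockdowns, which lack usable iron but move vesicles normally. After 24–48 hours in Schneider's medium with untagged hemolymph, arriving iron should reduce both red fluorescence under ultraviolet light and Alas transcript, relative to medium alone. I'll implicate ferritin only if hemolymph from iron-fed donors works, that from chelator-fed donors doesn't, rescue persists after donor transferrin-1 knockdown, and ferric ammonium citrate fails to mimic it.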